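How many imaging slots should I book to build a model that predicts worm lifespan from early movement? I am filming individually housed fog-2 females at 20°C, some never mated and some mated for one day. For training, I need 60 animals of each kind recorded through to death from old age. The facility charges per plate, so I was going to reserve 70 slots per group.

Book about 150 per group, counting only confirmed matings in the mated one. Just 40–45% are likely to reach your endpoint, and 60/0.40 = 150. Wall desiccation is negligible, but vulval rupture can claim more than half of never-mated females. A day with males largely prevents rupture and instead costs you about half through internal hatching. Seventy slots would therefore leave around 30 suitable recordings. These rates do not hold in every lab, so before paying, follow a small batch to the end of life and count each type of loss.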